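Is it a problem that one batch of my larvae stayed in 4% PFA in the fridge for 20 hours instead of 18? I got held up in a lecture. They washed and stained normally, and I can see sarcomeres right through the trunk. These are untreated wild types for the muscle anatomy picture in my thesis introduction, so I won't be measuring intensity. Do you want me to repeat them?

No, there's no need to repeat them. Both 18 and 20 hours in 4% PFA in the fridge count as an ordinary overnight fixation, and the extra two hours won't matter for an anatomy picture. The main concern with overfixation is poor staining, and seeing sarcomeres right through the trunk shows that yours worked.

Go ahead and image this batch. Pick a straight, undamaged larva and mount it on its side, with a spacer under the coverslip to avoid flattening it. The somites around the anus make a good representative field. Take an overview showing several chevrons and a closer view of the striations, with anterior to the left, dorsal up and a scale bar on each. A single optical section or a projection of just a few slices usually looks best, because a full projection overlays fibers running at different angles.

Keep the larvae cold and dark in the meantime, and image within a few days if you used phalloidin, since its signal can fade in storage. Note the actual time in your lab book, and write "fixed overnight in 4% PFA at 4°C" in your methods.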